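A faint red halo around brightly fluorescent root cells looks like evidence that their neighbours are weakly using the same gene. Yet some of the reporter protein, supposedly confined within its cell, can pass next door. Any marker that survives a journey can make its source appear to be somewhere it isn't.

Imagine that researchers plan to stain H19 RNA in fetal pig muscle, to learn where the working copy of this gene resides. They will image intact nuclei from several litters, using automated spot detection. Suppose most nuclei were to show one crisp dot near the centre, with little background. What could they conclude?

The gene corresponds to the bright root cell, and its RNA to the wandering protein. There would not even be a halo to raise suspicion. The researchers might announce a central gene when only its product was central, and every litter could repeat the error.

They could conclude only that the RNA gathers centrally. Evidence is limited, but in this tissue about three quarters of lone H19 dots lie away from both gene copies, probably because the RNA moves. To place the gene, they must stain its DNA in another colour in the same nuclei. Only if dot and gene consistently coincide, within about a micrometre, can the dot identify the working copy.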